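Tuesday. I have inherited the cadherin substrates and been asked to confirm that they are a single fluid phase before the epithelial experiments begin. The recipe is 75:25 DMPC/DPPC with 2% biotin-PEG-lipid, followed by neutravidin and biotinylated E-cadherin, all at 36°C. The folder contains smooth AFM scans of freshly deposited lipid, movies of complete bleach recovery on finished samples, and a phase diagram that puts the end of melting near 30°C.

My first impulse is to sign off, but which of these describes the finished surface? Only the movies do, and they would recover just as completely if anchors were weaving between unresolved islands. With only about six degrees to spare, attaching neutravidin could create such islands. Neither the diagram nor the old scans could reveal that.

So my priority is one paired AFM session at 36°C. I will image 3 µm fields of bare lipid, inject our usual protein dose into the liquid cell, wait an hour, and look again.

Next I need a yardstick for speed. I will make pure DMPC and a few neighbouring blends, keeping support, anchor content, temperature and protein brightness alike. Brief circular bleaches will give me D = 0.224w²/t from the radius w and half-time t. Even a repeatable shortfall of ten or twenty percent from the fluid plateau would matter.

Could any new bumps simply be clumped protein? I will scan coated DMPC too, and try warming and recooling, since the gel interpretation rests on limited evidence. If domains appear, I will move our recipe well inside the plateau.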